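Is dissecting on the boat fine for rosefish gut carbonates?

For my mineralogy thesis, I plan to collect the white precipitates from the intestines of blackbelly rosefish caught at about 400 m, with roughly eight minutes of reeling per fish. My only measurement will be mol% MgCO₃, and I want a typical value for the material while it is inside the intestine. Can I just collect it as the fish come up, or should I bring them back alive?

**Best answer**

A hasty verdict that deck samples are unreliable would cost you weeks of fishkeeping that you don't need.

That worry belongs to studies of dissolved ions and osmolality. In a rosefish just reeled from that depth, fluid at the front of the intestine has more than triple the sodium of a lab-recovered fish, about 50% greater osmolality and less dissolved magnesium. Seawater entry during capture is probably behind this, though the cause hasn't been pinned down. People who want resting fluid values should recover their fish at 6°C and check for capture effects.

You are measuring only the solid. Although dissolved Mg²⁺ differs, the magnesium content of intestinal carbonate shows no detectable difference between deck and recovered rosefish. Your species and ascent are the ones this applies to, so the ordinary procedure will serve.

1. Kill each fish humanely on landing, and record its size, capture depth and ascent time.
2. Open the intestine and transfer the precipitates to a labelled tube, keeping individuals separate so that the fish is your replicate.
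3. Remove the fluid and rinse the solids briefly with purified water. Leftover fluid would contribute its own magnesium on drying, while a long soak can dissolve carbonate.
4. Clean off organic matter and dry the solids, treating all samples identically.
5. Dissolve a portion in dilute acid and measure Mg and Ca against standards, with blanks.
6. Calculate mol% MgCO₃ = 100 × Mg / (Mg + Ca), with both in moles, and give the average and the variation among fish.

In the thesis, call the result the composition of intestinal carbonate, since that material is richer in magnesium than what the fish excretes. It is exactly the quantity you are after, so go ahead and collect it on the boat.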